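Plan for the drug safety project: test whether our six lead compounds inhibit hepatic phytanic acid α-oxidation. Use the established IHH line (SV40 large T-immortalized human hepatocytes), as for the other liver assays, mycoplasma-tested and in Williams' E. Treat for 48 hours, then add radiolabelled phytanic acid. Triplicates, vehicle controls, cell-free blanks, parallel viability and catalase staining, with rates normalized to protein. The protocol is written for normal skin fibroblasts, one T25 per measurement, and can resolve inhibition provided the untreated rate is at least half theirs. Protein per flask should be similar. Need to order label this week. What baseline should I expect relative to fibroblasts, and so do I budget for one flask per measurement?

Liver is a major site of phytanic acid α-oxidation, so it is tempting to expect hepatocytes to match or exceed fibroblasts. With similar protein per flask, though, one T25 suffices only if this particular line retains at least half the fibroblast activity per milligram, and its tissue of origin does not establish that.

Large T keeps the cells dividing by disabling p53 and Rb, which also changes differentiation and lipid metabolism. Proliferating hepatocyte lines often lose specialized functions, and low expression of one enzyme, such as phytanoyl-CoA hydroxylase, could limit this whole pathway. There is thus a real risk that IHH falls below normal fibroblasts. Good performance in other liver assays does not exclude it. Nor does catalase staining, which can show intact peroxisomes that have little α-oxidation activity.

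The other components are less troubling. Williams' E is a standard hepatocyte medium, and mycoplasma testing addresses metabolism by the likeliest hidden contaminant. Solvent effects are covered by vehicle controls, compound toxicity by the viability assay, and spontaneous label breakdown by the blanks. Any serum or albumin carrying the substrate also lowers its free concentration, so rates are comparable only in the same labelling medium. None of these controls would rescue a baseline too close to the blank, and six compounds plus vehicle in triplicate would spend twenty-one flasks of label per concentration discovering that.

I would not assume any ratio to fibroblasts or commit to one flask yet. Order a small amount of label this week and compare three untreated T25s of IHH with three of normal fibroblasts, using identical labelling medium and blanks. If IHH reaches at least half the fibroblast rate, place the main order for one flask per measurement. If it falls modestly short, scale up the cells per measurement and the label budget to recover the signal over blank. If it is far below, run the screen in primary hepatocytes instead.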